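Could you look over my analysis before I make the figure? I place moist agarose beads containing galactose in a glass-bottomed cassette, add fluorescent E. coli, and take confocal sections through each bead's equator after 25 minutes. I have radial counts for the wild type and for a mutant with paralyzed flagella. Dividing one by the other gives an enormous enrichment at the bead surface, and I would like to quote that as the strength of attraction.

That ratio may be enormous because its denominator is nearly zero. Loading probably leaves stagnant, cell-free liquid around each bead, which swimmers cross in seconds and paralyzed cells may need hours to enter. Plot the mutant alone against distance from the gel surface, looking for a gap and then a plateau. Evidence for this comes from another geometry, so check with sugar-free beads too.

For your baseline, image wild-type cells around sugar-free beads at 25 minutes. Scale each profile to its distant plateau, then divide the galactose profile by this swimming control.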